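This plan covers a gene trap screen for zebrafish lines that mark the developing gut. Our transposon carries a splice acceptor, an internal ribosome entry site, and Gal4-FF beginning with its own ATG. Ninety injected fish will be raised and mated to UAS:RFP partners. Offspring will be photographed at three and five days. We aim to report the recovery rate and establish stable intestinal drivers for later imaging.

We will proceed with Gal4-FF as designed. Poor recovery with this activator is a concern when it lacks a start codon and exists only as a fusion to the trapped protein. In such vectors, the signal probably falls below detection, and Gal4-VP16 is the better default. Our cassette initiates its own translation and yields unfused Gal4-FF, which is an effective activator. No replacement or comparison with Gal4-VP16 is required.

For each founder, we will record the number of offspring examined, the number fluorescing, and every distinct pattern. Fish that produce no scorable clutch will be listed separately. The primary outcome will be the proportion of screened founders transmitting a pattern, with an exact binomial 95% confidence interval. Gut patterns will be reported as a subset, and the rate will be updated after each round of crosses.

Carriers of intestinal patterns will be outcrossed until a single insertion segregates with fluorescence. We will identify that insertion by inverse PCR or 5′ RACE and compare the reporter pattern with the gene's expression by in situ hybridization.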